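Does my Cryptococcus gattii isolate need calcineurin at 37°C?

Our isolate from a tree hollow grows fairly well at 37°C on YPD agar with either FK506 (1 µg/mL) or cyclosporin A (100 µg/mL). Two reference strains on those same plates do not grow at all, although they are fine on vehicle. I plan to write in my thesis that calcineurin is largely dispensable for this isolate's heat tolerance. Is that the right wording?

"Largely dispensable" would probably underestimate the requirement. Your references establish that the drugs are active, but say little about inhibition inside the tree isolate. Although FK506 works through FKBP12 and cyclosporin A through cyclophilin A, both can leave calcineurin partly active in the same strain. I would predict a worse defect from a knockout.

Get two independent CNA1 knockouts in each background, preferably with the gene restored at its own locus as a control. Repeat your plates with parents and knockouts in fivefold dilutions, for 48 hours at 24°C and 37°C. The untreated knockout's deficit against its untreated parent measures dependence, once you discount any deficit at 24°C. If it also trails the drugged parent, inhibition was probably partial.

Even if your knockout outgrows the reference knockouts on agar, it may be just as impaired in broth. Run shaken growth curves in triplicate, at both temperatures, for up to 96 hours.

This pattern has narrow experimental support, and real strain differences may remain. Until you have checked, write "tolerant of both inhibitors on agar."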